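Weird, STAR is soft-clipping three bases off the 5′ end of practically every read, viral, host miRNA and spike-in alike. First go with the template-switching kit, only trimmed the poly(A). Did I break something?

No, that's expected. The reverse transcriptase adds a few untemplated bases, usually three, to the end of the cDNA, and the template-switching oligo pairs with them. They appear at the start of read 1, and STAR clips them because they don't match the reference. Seeing this in the spike-in too confirms that it comes from the prep.

Remove them and realign, since chance matches to the reference can shift 5′ ends and distort length, first-base and phasing results. Add -u 3 to your cutadapt command on the raw reads, keep the poly(A) trimming, and use -m 15 to discard very short inserts. Make sure the trimming also removes everything after the tail, and check the kit manual agrees on three bases.

Afterwards, the 5′ clipping should largely vanish, abundant miRNAs should start at their annotated positions, and the spike-in should be its expected length. A little residual clipping is normal because the number of added bases varies slightly.

Bear in mind that poly(A) trimming also removes any real terminal adenosines, so RNAs ending in A will look slightly short.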